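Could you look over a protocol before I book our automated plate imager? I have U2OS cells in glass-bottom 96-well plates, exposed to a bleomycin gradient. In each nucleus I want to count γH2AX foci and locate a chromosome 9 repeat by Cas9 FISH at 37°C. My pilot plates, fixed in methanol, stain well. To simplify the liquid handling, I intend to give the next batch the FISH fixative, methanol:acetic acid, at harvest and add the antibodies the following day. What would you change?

Methanol:acetic acid extracts histones from unstained cells, yet antibody staining already finished on methanol-fixed cells survives it. Your schedule could cost about two-thirds of the foci at the top of the gradient and almost all at the bottom, whichever imager reads the plate. Rearrange it as follows.

1. At harvest, apply prechilled pure methanol for 5 minutes at −20°C, then rinse with PBS.
2. Block with 1% BSA. Give the primary antibody overnight at 4°C and the fluorescent secondary one hour at room temperature.
3. Only now add fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C.
4. Wash three times with PBS and start FISH.

You need no formaldehyde, which would probably obstruct Cas9. Counts should hold, but contrast may drop to about a third, so tune the spot finder on wells that have completed everything.

Results differ between labs, so devote a pilot plate to methanol alone, acid before antibodies and acid after antibodies. The last should track the first across your gradient, including when you recount after FISH.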